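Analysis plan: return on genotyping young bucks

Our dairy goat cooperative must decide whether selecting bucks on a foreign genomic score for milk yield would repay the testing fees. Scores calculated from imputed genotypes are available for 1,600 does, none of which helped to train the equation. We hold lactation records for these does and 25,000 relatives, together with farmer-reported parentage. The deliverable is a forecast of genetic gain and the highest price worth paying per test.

The selected bucks' genetic superiority will be forecast as selection intensity × accuracy × genetic standard deviation, so biased accuracy would distort the price. We will estimate the score–yield genetic correlation by bivariate pedigree REML, leaving both residual variances and their covariance free.

Imputation and parentage errors can leave scores far from fully heritable. Assuming no score residual should understate the correlation by around 30% at heritability 0.5, while suppressing a positive residual covariance should overstate it. A constrained refit will test these theoretical expectations. Forecasts will also allow for genotype errors in candidates' own scores.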